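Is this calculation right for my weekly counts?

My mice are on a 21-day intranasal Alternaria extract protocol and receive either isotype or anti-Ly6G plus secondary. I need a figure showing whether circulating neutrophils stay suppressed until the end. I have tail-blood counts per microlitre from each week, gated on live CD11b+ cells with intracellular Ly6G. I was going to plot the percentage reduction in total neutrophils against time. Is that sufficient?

Yes. Plot 100 × (1 − treated mean / isotype mean) for each bleed, with confidence intervals.

Totals become a concern in nasal tissue, where lengthy treatment may remove Siglec-F+ neutrophils more consistently than their Siglec-F− neighbours. The evidence there is modest and inconsistent, so check both subsets in the mucosa if you ever make claims about it. Your question concerns the circulation, however, and the Siglec-F+ cells sit almost entirely outside vessels. Splitting your blood counts would add little, and your intracellular stain already deals with epitope masking.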